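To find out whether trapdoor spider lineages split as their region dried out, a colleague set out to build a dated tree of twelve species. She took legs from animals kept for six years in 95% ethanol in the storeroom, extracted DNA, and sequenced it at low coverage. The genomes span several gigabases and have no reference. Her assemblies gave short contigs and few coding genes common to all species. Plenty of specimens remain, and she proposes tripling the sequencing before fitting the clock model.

I would spend that money on RNA from the remaining spiders. More genomic reads will still fall mainly outside genes, and exons will often stay on separate contigs. Years in 95% ethanol can leave enough RNA to assemble, even without refrigeration. She could reasonably aim for several thousand shared single-copy genes, with BUSCO recovery approaching 90%.

Keeping vouchers back, she should blot one whole animal per species, pulverize it over liquid nitrogen, and extract with 900 µl of TRIzol plus 8 µl of glycogen, scaled up for heavy spiders. Extracts with the best overall Bioanalyzer profiles go into low-input cDNA amplification and Nextera XT libraries, selected at 500–700 bp and read as 250 bp pairs. After Trinity assembly, redundancy removal and contaminant screening, she can predict proteins and assign orthologs with HaMStR. Alignments of at least 200 amino acids and at most 50% missing data then supply the dating analysis.

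Nobody can promise that each extract will work, so she should start with a few animals, including the longest stored, and hold spares.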